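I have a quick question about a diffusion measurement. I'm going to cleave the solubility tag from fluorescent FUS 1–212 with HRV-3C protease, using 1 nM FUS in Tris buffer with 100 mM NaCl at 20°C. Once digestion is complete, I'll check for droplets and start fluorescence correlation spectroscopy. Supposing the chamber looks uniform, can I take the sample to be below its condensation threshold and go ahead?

A uniform image arises either when protein is too dilute to condense or when droplets have yet to appear. The second case occurs with concentrated, freshly cleaved FUS domain, which can stay clear for around 10 hours first. Your sample is at 1 nM, however, orders of magnitude below the micromolar concentrations this domain needs to condense in such a buffer. It looks uniform because it is dilute. Treat it as below the threshold and begin recording diffusion as soon as digestion is done.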